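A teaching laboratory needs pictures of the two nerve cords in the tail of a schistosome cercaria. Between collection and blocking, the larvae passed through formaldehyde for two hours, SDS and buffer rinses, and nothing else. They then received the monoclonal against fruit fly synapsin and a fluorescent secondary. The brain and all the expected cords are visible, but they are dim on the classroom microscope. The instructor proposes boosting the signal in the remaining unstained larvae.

Start with what produces the image. An epitope must survive preparation, an antibody must reach it, and that antibody must yield detectable light. Roughly:

signal = epitope abundance × fraction surviving × fraction reached × light detected per bound antibody.

Proteinase K can raise the third factor while apparently lowering the second. That is why faint nerves in digested cercariae call for a new preparation without enzyme, since multiplying almost nothing still gives almost nothing.

These larvae, however, met only fixative, detergent and buffer. Digestion cannot have reduced the second factor. The complete anatomical pattern also shows that antibody reaches the nerves. The sensible factor to increase is the last, just as the instructor proposes.

An enzyme that deposits many fluorophores near each antibody achieves this. After the primary and its washes, incubate with peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature. Wash for 2 hours, then develop with fluorescein tyramide at 1:50. The reported gain in signal-to-noise is only qualitative, so judge it against the existing slides and a control lacking primary antibody.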